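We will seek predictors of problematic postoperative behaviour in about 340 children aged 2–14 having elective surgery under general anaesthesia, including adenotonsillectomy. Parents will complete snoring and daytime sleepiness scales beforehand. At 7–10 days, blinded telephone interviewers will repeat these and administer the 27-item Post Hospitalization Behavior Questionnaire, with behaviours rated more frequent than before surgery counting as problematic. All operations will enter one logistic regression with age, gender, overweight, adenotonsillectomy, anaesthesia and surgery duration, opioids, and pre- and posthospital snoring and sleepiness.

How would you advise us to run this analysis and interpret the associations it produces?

The natural reading is that each adjusted odds ratio describes how a predictor relates to problematic behaviour among otherwise similar children. An odds ratio above one for sleepiness would mean that sleepier children more often show worsened behaviour.

Could pooling operations manufacture that link? Children having adenotonsillectomy often have disturbed sleep and a painful recovery, so a crude comparison could confuse sleepiness with the effect of that operation. However, adenotonsillectomy is already in your model, so the sleepiness coefficient reflects comparisons among children with the same adenotonsillectomy status. A higher rate of both problems in that group will not by itself produce an adjusted association. Splitting the sample would mainly cost precision.

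Run the pooled regression, defining beforehand how many worsened items make a child a case. Your roughly 11 terms call for about 110 children in the smaller outcome group, as a rough guide. Anaesthesia and surgery duration will be nearly interchangeable, so keep one, and allow for a curved age effect. Fit the preoperative and perioperative variables first, then add the posthospital scores, which are collected alongside the outcome and so describe accompanying symptoms. Report odds ratios with 95% confidence intervals.

The straightforward reading holds. If sleepiness remains associated with problematic behaviour, you can report that association as independent of adenotonsillectomy and the other covariates, with preoperative sleepiness as a predictor and posthospital sleepiness as a correlate of difficult recovery.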